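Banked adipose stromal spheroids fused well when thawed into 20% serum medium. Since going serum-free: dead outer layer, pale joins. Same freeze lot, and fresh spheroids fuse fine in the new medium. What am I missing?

Most likely, the serum was protecting the surface cells during DMSO washout and early recovery. Losing DMSO and protein at once can kill them, possibly through the fall in oncotic pressure (the osmotic pull of proteins), leaving a trapped layer that cannot bridge or make matrix at the joins. Fresh spheroids never face that stress, and your earlier results clear the freeze lot.

I'd address these in order:

- Remove the DMSO while keeping protein up, then step the protein down. Wash in your old 20% serum medium, then give five minutes in 10% before going serum-free. If they were frozen mostly in serum, try a 90% wash, then five minutes each in 50% and 10%. To avoid serum, test a ten-minute stepwise washout with 1 to 2% human serum albumin, then taper that too. Let spheroids settle and use pre-wetted wide-bore tips.
- Stressed cells may be missing serum's survival signals. Allow 24 to 48 hours in non-adherent microwells with albumin, then rinse off loose debris before assembly. It is worth testing 10 µM Y-27632 overnight, but wash it out because it can slow fusion.

Split a thaw four ways: your current method, the old serum method, stepwise washout with albumin, and stepped serum for washout only. Run live/dead staining at 2 and 24 hours, then check fusion. An early dead rim that albumin or brief serum prevents points to washout, while one that develops overnight points to missing survival factors.

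If the washes aren't enough, use 20% serum for the thaw and first night only, then wash three times. Where the restriction is on animal products, 5% human platelet lysate is a good alternative, although it is not chemically defined.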